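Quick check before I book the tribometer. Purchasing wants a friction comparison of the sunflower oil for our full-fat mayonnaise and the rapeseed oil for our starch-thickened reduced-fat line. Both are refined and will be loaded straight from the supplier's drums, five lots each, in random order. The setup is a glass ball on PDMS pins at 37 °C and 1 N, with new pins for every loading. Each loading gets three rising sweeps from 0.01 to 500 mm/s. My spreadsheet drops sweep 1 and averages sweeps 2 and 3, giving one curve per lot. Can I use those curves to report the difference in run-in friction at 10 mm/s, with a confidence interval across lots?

I first want to know what disappears with sweep 1. On new PDMS pins, it includes initial seating, spreading of the oil and early surface conditioning. I take run-in friction to mean friction once the contact has been run in, so discarding that sweep matches the quantity wanted. By the time sweep 2 reaches 10 mm/s, every contact has already been through the whole speed range with the same history.

Could the first sweep destroy something that matters in the sample? With mayonnaise I would think about droplets coalescing or starch structure breaking down. But these are neat refined oils from the drum, both Newtonian liquids at 37 °C, and the products they will go into have no bearing on the contact. There is no structure to lose, and oxidation should be negligible over three sweeps at this temperature.

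Triglycerides swell PDMS only slightly, and new pins give each loading the same exposure while preventing carryover in the elastomer. Pin variation will add scatter, but that is included in the spread among lots, and random order protects against drift favouring one oil. Differences in viscosity or trace polar compounds could move friction at 10 mm/s, but those are real properties of what purchasing is buying.

That leaves the statistics. Averaging sweeps 2 and 3 gives one value per lot, so repeated sweeps are not being counted as independent samples. Five lots per oil support an unpaired interval, whose width will show how precisely the difference is known.

Yes, book the tribometer and use the curves as planned. Take each lot's value at 10 mm/s and report the difference in mean friction after running in, with a 95% Welch confidence interval based on five lots per oil. I am confident the design supports that comparison.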